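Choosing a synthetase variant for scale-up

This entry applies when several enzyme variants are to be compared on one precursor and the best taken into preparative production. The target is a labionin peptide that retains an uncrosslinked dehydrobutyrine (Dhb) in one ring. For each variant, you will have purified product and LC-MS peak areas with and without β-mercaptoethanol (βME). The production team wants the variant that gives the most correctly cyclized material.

1. Do not rank variants by resistance to βME. In at least one scaffold, Dhb directly after labionin's central residue adds the thiol under conditions that leave linear Dhb unreacted. Roughly a third reacts in an hour and most in five, so such a ranking could penalize the best enzyme. Other scaffolds and positions have to be checked individually.

2. Test a separate aliquot of each product with iodoacetamide. A +57.02 Da adduct indicates free cysteine and identifies material with an unclosed thioether ring.

3. Collect MS/MS spectra. Suppressed fragmentation within the expected rings provides further evidence of closure.

4. Hydrolyze and derivatize each candidate, then analyze it by LC-MS. A variant that stops at lanthionine plus dehydroalanine (Dha) gives the correct mass and no free cysteine, so it would otherwise pass unnoticed.

5. Run the βME reactions uniformly, using 10 µM peptide and 10 mM βME in 20 mM Tris-HCl, pH 8.0, at 37 °C. Read +78.01 Da at one and five hours. On confirmed product, this shows how much addition a good batch gives. Never report that percentage as uncyclized material.

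6. If you need to know the ring's effect on reactivity, treat a linear analogue in parallel. Change the ring-forming serines and cysteine to alanine, and verify that the threonine is dehydrated. An unreactive analogue cannot assign the product's adduct to Dha, because Dhb may behave differently in the two peptides.

7. Avoid a control that replaces the threonine. In the scaffold where this reactivity is known, alanine or serine at that site switches the product to lanthionine, which spoils the comparison.

8. Make the selection from steps 2 to 4, because they report on structure. Send forward the variant with the most confirmed labionin product and the least free cysteine, even if its product adds βME readily.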